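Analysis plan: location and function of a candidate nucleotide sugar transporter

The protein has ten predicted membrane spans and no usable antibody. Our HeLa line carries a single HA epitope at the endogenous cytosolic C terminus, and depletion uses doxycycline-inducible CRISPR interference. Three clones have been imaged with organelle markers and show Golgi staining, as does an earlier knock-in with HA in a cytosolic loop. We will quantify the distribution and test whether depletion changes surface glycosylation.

Location and function will both be analyzed in the existing line. Separate lines are warranted when depletion requires fusing a degron to a multipass protein of unknown location, because the added domain can hold it in the secretory pathway without affecting growth. Our knockdown acts on transcription, and the protein carries only an epitope of about 1 kDa. A second tag position also gives the same pattern. No further knock-in is needed.

1. We will segment cells and draw compartment masks from the marker channels without viewing HA. Saturated or incompletely imaged cells will be excluded, and untagged cells stained in parallel will define background.

2. For every uninduced cell, we will divide background-corrected HA intensity inside each mask by the corrected whole-cell intensity. Results will be reported by clone. Mitotic cells will be summarized separately because their Golgi disperses.

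3. We will report Golgi residence if enrichment in that mask is consistent across clones, and display the loop-tagged cells alongside them.

4. Knockdown will be followed by quantitative RT-PCR and HA blotting. Existing protein must turn over, so sampling will extend across several days. The assay time will be fixed from these blots before any glycosylation data are examined.

5. Surface glycosylation will be measured by lectin flow cytometry on live single cells. Targeting and nontargeting guides will each be tested with and without doxycycline.

6. For each experiment, we will calculate the log ratio of induced to uninduced median fluorescence and subtract the corresponding nontargeting log ratio. We will report the mean and confidence interval, treating independent experiments as replicates and accounting for clone.

7. A change will be attributed to transporter loss if a second guide reproduces it and expression from a promoter that the guides do not target reverses it.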